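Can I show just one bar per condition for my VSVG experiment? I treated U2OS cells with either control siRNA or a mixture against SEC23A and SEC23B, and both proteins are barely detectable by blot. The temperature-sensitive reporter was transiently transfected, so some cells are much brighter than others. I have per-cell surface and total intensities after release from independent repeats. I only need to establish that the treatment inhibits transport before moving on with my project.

Best answer: Yes, and show the replicate values on the bars. The time to worry about pooling is when export capacity is only partly reduced, as with SEC23A siRNA alone. SEC23B then probably keeps lightly loaded cells working, and you have to examine high expressers separately to see much of a defect.

You have efficiently depleted both paralogs, so that backup is gone. Transport should be inhibited at ordinary cargo levels too, and a whole-population comparison will answer your question.

Take all healthy cells that express the reporter, bright ones included. Keep cells with no surface staining, because they may be the most completely blocked. Exclude dying cells by the same criteria in both groups, as losing SEC23 altogether is hard on them. After background subtraction, work out surface/total for each cell and take one median per condition in each repeat. Divide the knockdown median by its matched control, and test the logarithms of those ratios against zero. Your sample size is the number of independent repeats.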